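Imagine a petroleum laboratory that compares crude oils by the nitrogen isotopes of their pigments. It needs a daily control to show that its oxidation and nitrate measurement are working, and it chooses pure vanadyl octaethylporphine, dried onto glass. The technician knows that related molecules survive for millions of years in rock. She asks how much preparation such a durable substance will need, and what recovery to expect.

Nitrate recovery from this compound depends on the reagent's recipe. Durability tempts us to prescribe ultraviolet pretreatment, yet poor persulfate yields probably reflect inadequate base. She should add 1 mL of 0.05 M potassium persulfate in 0.5 M sodium hydroxide directly to the film, cap it, and autoclave for about 55 minutes at 120°C. Five nanomoles should give nearly twenty of nitrate after blank subtraction. If not, she checks alkalinity first. The evidence extends only to pure standards, so her oil extracts stay under the lamp until split samples show it is unnecessary.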